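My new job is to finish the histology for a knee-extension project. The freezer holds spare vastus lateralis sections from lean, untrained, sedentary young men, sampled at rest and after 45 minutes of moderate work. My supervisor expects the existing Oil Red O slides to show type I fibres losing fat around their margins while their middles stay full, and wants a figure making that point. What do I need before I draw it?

That expected picture is one Oil Red O can give even when BODIPY 493/503 shows margins and middles each losing about a quarter. It also puts more of the lipid at the margin to begin with. Measuring the old slides more carefully won't settle this, so I need the spares.

I don't have to resolve why the dyes disagree. BODIPY sees about twice the droplets and gives more repeatable content, which is reason enough to use it.

I'll work with paired sections, giving them 1 hour in 3.7% formaldehyde, 5 minutes in 0.5% Triton X-100, the laminin and fibre-type labels, and 20 minutes of BODIPY in darkness. I must reserve the confocal first so that imaging follows within a day, with 488 nm excitation and 570–650 nm collection.

Then I'll take at least 13 fibres per type from each biopsy and find the percentage stained in the 5 µm margin and the middle, using one threshold. I'll test region by time directly. I'm telling my supervisor that the figure will follow the restained sections.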